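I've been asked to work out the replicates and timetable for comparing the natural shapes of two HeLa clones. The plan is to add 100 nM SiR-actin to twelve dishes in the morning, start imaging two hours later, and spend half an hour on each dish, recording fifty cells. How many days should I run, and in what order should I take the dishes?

Writing out the timetable, I see that the dishes spend between two and eight hours with a compound bound to the very thing I'm measuring. Such compounds can change a living system as exposure builds, and replication only makes the changed value more precise. I remember that the unlabelled metal used to follow tracer export from bacteria can, at high doses, slow the loss of tracer, possibly by overloading the cells.

For me, the overload would be hours of stain on the actin cortex. Later dishes could bleb and score as less circular, inventing a difference if one clone went last. Alternating clones would spread the error, but wouldn't give me natural shapes.

The stain has to be settled first. Six hours in 100 nM SiR-actin can give HeLa aggregates and blebs, probably because it binds tightly and stabilises filaments, and verapamil can bring blebbing within an hour. I'll order SiR-XActin, the weaker binder that labels evenly without these effects. Each dish gets 0.5–1 µM two hours before its slot, with no verapamil or wash. I'll alternate clones, and use three independent days to estimate how many more I need.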